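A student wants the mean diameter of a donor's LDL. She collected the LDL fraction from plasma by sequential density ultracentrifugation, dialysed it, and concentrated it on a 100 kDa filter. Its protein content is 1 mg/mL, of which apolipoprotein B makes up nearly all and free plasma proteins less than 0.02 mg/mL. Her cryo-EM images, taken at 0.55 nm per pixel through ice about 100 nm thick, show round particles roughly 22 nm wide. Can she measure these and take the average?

A cryo-EM image is a projection, so every molecule above or below a particle is superimposed on it. Whether the particle can be outlined depends on how much other material shares its column of ice.

1. Find the footprint. A particle of diameter d covers an area A = πd²/4. For 22 nm LDL, this is about 380 nm².

2. Find the column volume. Ice of thickness t gives V = A × t, which is 38,000 nm³ at 100 nm. Ignoring the space that the particle itself occupies is adequate for a rough estimate.

3. Convert protein concentration to number density. With c in g/L and molar mass M in g/mol, n = 0.602 × c/M molecules per nm³.

4. Multiply. The expected number of overlapping molecules is N = n × A × t.

5. Evaluate the case that causes trouble. Undiluted plasma has about 40 g/L of albumin, with M = 66,500. Thus n is about 0.00036 per nm³, and N is about fourteen. Washing plasma on a 100 kDa filter leaves some albumin and retains immunoglobulins and fibrinogen. LDL then remains obscured, and measured sizes skew towards the larger particles that can still be seen.

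6. Evaluate this sample. Ultracentrifugation separated the LDL from those proteins before it reached the filter. Apolipoprotein B belongs to the particles and does not count as background. Treating all 0.02 g/L of free protein as albumin gives N = 14 × 0.02/40, or about 0.007. Fewer than one particle in a hundred would overlap even one such molecule.

The cause of masking is therefore absent, and she can proceed as she intended. She should outline well-separated particles across several holes and grids, multiply each diameter in pixels by 0.55 nm, and check any automated outlines by hand. The mean is the sum of the diameters divided by their number, and she should report it with the standard deviation.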